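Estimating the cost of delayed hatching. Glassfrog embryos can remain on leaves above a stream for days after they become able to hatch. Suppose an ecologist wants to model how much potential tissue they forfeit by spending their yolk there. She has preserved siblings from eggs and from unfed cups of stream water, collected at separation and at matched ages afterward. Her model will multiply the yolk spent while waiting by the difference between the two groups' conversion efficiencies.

Inspect the guts of both groups before any efficiency enters the model. View each specimen from below under a dissecting microscope, open the belly if necessary, and score yolk, foreign material and feces separately. Siblings from eggs provide the reference.

This comes first because tadpoles given no food can still fill their guts within two days, while their siblings remain packed with yolk. Whatever mass they gain from microbes or debris gets credited to yolk. Should it supply a fifth of their gain, aquatic efficiency would be 25% too high, and the model could predict a waste of yolk where none exists.

Use only ages before foreign material appears. For each clutch and treatment, divide dry tissue gained by dry yolk lost, leaving gut contents out of both. Later specimens remain unsuitable even when emptied, since they may contain tissue made from food. If no usable interval remains, report the growth difference with both possible causes and leave the yolk cost unestimated. The contribution of incidental feeding has not been measured, so there is no standard correction to apply.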